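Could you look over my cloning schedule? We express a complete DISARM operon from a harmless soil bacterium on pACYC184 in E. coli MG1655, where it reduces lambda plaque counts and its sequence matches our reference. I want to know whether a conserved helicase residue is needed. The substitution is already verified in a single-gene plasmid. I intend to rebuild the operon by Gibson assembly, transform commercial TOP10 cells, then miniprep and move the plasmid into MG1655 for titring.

Drop the TOP10 step and transform the assembly straight into MG1655. You know that MG1655 maintains the working operon, and that matters more than getting plenty of colonies. A cloning strain can return nothing but inactivated copies, plausibly because the system harms it. Transferring one afterwards preserves the damage, which you might then blame on your residue. The evidence for this is limited and comes from BREX, so TOP10 may be fine, but you need not depend on it.

Amplify the mutant gene and two overlapping fragments covering the remaining plasmid. Gel-purify, assemble and transform, selecting on 25 µg/mL chloramphenicol if you retained that marker. Rebuild the wild type alongside it.

Sequence several complete plasmids from each and store correct clones in MG1655. Varied damage in both builds points to the host, damage confined to the mutant points to the substitution, and one repeated error points to a template or primer.

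Titre lambda on mutant, wild-type, helicase-deletion and empty-vector strains in at least three biological replicates. Divide the empty-vector titre by each test titre to obtain fold protection.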